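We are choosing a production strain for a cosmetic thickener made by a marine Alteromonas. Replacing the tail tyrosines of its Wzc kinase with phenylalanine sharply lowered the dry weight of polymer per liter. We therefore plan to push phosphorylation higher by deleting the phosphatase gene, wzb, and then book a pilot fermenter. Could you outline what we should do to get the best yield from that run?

The usual reading treats phenylalanine as an unphosphorylated tyrosine, but it lacks the hydroxyl that can link Wzc subunits. Phosphorylation can break that same link, so your poor producer may resemble phosphorylated Wzc, and deleting wzb could cut yield.

Before booking, compare the parent in flasks with three strains whose tails are untouched: a Walker A lysine-to-alanine mutant, the wzb deletion, and their combination. The combination should resemble the lysine mutant if Wzb acts through Wzc. If kinase inactivation raises yield and the deletion lowers it, scale up the inactive kinase. The reverse supports your original choice.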